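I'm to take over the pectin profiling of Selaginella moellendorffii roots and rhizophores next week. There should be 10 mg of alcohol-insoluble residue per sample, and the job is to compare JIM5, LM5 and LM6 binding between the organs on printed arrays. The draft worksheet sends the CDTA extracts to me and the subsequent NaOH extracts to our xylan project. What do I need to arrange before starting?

I should keep a share of every NaOH extract and run all three antibodies on both fractions. Pectin signals in this species can come mainly from alkali, so the worksheet could have me giving away most of what I want to detect. Perhaps CDTA penetrates the wall poorly, or perhaps the pectin is associated differently with other components. I don't need to settle that.

I'll use 50 mM CDTA at pH 7.5, then 4 M NaOH with 0.1% v/v NaBH4. It's tempting to skip JIM5 once the esters are gone, but it still binds this plant's alkali extract. I'll try LM19 beside it and switch for that fraction if only LM19 binds in these organs.

My comparisons need unsaturated spots and equal starting mass. Anything odd gets a dose series of a polymer-specific enzyme, with buffer controls. I'll also save pellets and starting material, since calling either organ low in pectin would require galacturonic acid measurements on those and the extracts.

Today I'll amend the worksheet and order antibody for both fractions.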